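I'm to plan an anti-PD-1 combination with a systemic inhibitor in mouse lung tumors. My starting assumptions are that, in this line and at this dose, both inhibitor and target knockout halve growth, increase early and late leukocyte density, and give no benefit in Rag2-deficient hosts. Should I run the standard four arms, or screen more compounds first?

A drug touches host cells that a tumor knockout leaves alone, so similar growth can hide different biology. Acriflavine can pass reporter, knockout, rescue and weight controls yet halve leukocytes and work without T and B cells, whereas Ago2 deletion triples leukocytes and needs adaptive immunity. Reports are mixed and the cause uncertain, which is why each pairing needs checking.

For that to mislead me, though, drug and knockout would have to differ in infiltration or immune dependence. Mine agree on both, under the conditions I'll use, so the check is already satisfied. I'll go ahead with control, inhibitor, antibody and combination arms.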